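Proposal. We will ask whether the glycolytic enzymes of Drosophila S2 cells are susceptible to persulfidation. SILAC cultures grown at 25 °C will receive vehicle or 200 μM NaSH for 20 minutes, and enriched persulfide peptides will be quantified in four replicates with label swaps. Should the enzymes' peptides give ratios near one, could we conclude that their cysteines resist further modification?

Review. The inference treats a reagent supplied as a challenge delivered. If a compound must undergo other chemistry before it can react, a short exposure may leave even willing targets untouched. Here the compound is sulfide, which needs an oxidation step to modify reduced cysteines. Unchanged ratios could therefore lead you to call susceptible enzymes resistant.

A brief sulfide pulse can raise almost no sites in human HEK293 cells, probably for this reason, although polysulfide raises most of those measured. For fly cells this is only a suspicion. Other laboratories see total persulfidation rise in other cell types after an hour or more of sulfide, and the discrepancy is unexplained.

Please add an S2 pilot comparing vehicle, your pulse and Na₂S₄, starting at 200 μM for 30 minutes. Scale the ratios to non-cysteine peptides in the unenriched input, since centering the eluate would erase a broad response. If polysulfide works, make it the main treatment. Resistance becomes a reasonable interpretation when your enzymes stay unchanged while most other sites rise.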